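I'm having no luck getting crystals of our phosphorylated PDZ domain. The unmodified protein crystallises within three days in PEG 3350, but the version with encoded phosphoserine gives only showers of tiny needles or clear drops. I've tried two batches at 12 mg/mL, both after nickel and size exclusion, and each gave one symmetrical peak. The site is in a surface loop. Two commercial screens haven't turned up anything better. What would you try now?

I'd check how much of the protein is actually phosphorylated before screening further. Encoded phosphoserine preparations often contain dephosphorylated or misincorporated protein, which neither nickel nor size exclusion removes, and a mixture could spoil crystal growth. Get an intact mass and run a Phos-tag gel beside unmodified and phosphatase-treated controls.

If it's mixed, use high-resolution ion exchange with a shallow salt gradient (the phosphoprotein elutes later from a Q column). If most is 80 Da light, confirm that your host is a serB knockout and add phosphatase inhibitors during lysis. Recheck after a week at crystallisation temperature, too.

Once it's homogeneous, microseeding is your best bet. Crush unmodified crystals in about 50 µL of reservoir solution, and try the needles as a second stock. Seed both commercial screens with concentrated stock, then use 1:100 to 1:10,000 dilutions in a grid of 10 to 25% PEG 3350 across two pH units. Halve the protein concentration where you get showers, and try 20 mg/mL where drops stay clear.

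If that fails, the phosphate may be disrupting a lattice contact, so look at the loop's packing in the unmodified structure if you have it. Try 0.2 M salt or 5 to 10 mM magnesium to moderate the charge, then remove the tag or add a ligand peptide to encourage a different crystal form.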